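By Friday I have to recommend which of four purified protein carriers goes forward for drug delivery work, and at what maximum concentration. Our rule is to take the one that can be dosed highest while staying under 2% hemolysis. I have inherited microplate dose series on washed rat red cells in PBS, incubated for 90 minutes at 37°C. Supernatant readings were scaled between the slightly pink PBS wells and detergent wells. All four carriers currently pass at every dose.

Both the choice and the concentration depend on where each curve crosses 2%, so I have to get zero right first. Washed cells can lyse in bare PBS, whereas dissolved protein can stabilize them. Subtracting PBS may therefore remove background that was never present in the carrier wells. An offset of just a few percent of full lysis would exceed our whole allowance. The essential change is to rerun against an inert protein.

1. I'll prepare bovine serum albumin (BSA) in the carriers' buffer at the molarity of every dose. Any carrier very different in size gets a mass-matched series too.
2. I'll incubate carriers, BSA, PBS and detergent together with one batch of cells, taking a sample at time zero.
3. After pelleting the cells, I'll measure supernatant hemoglobin absorbance, A. If BSA has climbed well above time zero, I'll titrate it, get fresher cells or shorten the incubation.
4. For each dose, I'll compute percent hemolysis as 100 × (A_carrier − A_BSA) / (A_detergent − A_BSA).
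5. I'll record PBS separately. Its excess over BSA, as a fraction of full lysis, estimates how far a PBS zero understates the damage. No typical error is established, so I need this figure from our own plates.
6. Where a slight excess decides the ranking, I'll check that it grows with dose and holds against another inert protein. I don't want to reject a carrier merely for being less protective than albumin.

Putting BSA into every well is tempting, but it can bind and inhibit some lytic agents, so I would still need a run without it.

Then I'll rank the carriers by the highest tested concentration that stays below 2%. If BSA and PBS agree, the old passes stand. If the rerun misses Friday, I'll say that the concentration limits remain undetermined.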